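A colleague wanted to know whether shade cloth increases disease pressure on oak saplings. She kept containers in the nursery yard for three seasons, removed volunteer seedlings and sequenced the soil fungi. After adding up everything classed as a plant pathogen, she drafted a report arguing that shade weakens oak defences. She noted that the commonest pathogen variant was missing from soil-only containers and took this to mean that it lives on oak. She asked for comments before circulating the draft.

The draft needs to establish that the responding fungi attack oak. Guild databases pool parasites of all plants, including the mosses that settle in nursery containers and survive the removal of seedlings. One such fungus could produce the entire shade effect. Its absence from soil-only containers would not identify its host, because a sapling also changes light, moisture and what else grows beneath it.

I recommend six revisions, of which the third and fourth matter most.

1. Score moss, liverwort and weed cover in every container, including those without oaks. Use photographs and notes for any already emptied.

2. Break the total down by variant and genus. Divide each taxon's shaded-minus-open difference in mean relative abundance by the guild's difference. Test genera individually using negative binomial models with false discovery rate correction.

3. Confirm the names of the main contributors and consult their host records. Sort them into plausible oak pathogens, generalists and specialists on other plants. Eocronartium, for example, counts as a plant pathogen but is described as specific to mosses.

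4. Repeat the abundance and diversity analyses without the dominant taxon, and again without specialists on other plants. Show those effect sizes beside the originals. Diversity needs this too, since a decline in one abundant fungus raises evenness.

5. Rewrite the conclusion to fit. An effect that vanishes belongs to the removed taxon, and if that taxon attacks another plant, it says nothing clear about pressure on oak. An effect that holds across oak pathogens makes defences worth investigating. Do not dismiss an oak pathogen just because it dominates.

6. Examine or sequence oak tissue and any moss separately, and test whether the fungus increases with moss cover.

Moss parasites have little direct evidence behind them as a cause of such effects, so let the taxon table and tissue samples decide.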